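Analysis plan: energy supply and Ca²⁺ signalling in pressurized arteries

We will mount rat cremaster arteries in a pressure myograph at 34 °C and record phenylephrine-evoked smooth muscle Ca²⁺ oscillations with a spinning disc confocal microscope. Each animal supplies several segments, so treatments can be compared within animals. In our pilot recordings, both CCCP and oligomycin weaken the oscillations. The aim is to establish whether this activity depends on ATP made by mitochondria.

Agreement between the drugs will not establish ATP dependence. Oligomycin blocks ATP synthase and keeps the respiratory chain reduced, favouring reactive oxygen species (ROS) that can suppress oscillations. CCCP may produce the same outcome through depolarization. Our primary analysis therefore asks whether a mitochondrial antioxidant relieves each drug's inhibition.

1. We will assign each animal's segments to vehicle, 1 µM oligomycin for 20 minutes or 1 µM CCCP, each with and without 10 µM MitoTEMPO, recording before and after treatment.
2. We will divide each cell's F/F₀ trace by its asymmetric least squares baseline to measure spike amplitude and frequency. The baseline gives the slow plateau, whose stability would argue against reduced Ca²⁺ entry.
3. We will calculate inhibition as 1 − after/before and compare it directly with and without antioxidant. Animals are the replicates, and tests will be paired by animal.
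4. We will measure total ROS alongside superoxide, since a superoxide probe can miss the rise. Pyocyanin and N-acetylcysteine will be the positive and negative controls.
5. We will confirm with TMRE that only CCCP depolarizes mitochondria and, if feasible, photorelease caged IP₃ to test release directly.

Relief of oligomycin's effect alone will implicate ROS in that effect, with CCCP probably acting through depolarization. Oscillations that persist with the synthase blocked will argue against a need for mitochondrial ATP synthesis. Relief of both effects will suggest shared oxidative inhibition. If inhibition remains, we will verify that MitoTEMPO prevented the ROS rise and measure ATP. If oligomycin proves ineffective, we will combine the drugs to test whether CCCP drains ATP by reversing the synthase.

Support for this mechanism is limited, and laboratories disagree. ATP may be limiting in warm, pressurized vessels, so we will determine the extent of rescue here, as should anyone adapting this plan.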